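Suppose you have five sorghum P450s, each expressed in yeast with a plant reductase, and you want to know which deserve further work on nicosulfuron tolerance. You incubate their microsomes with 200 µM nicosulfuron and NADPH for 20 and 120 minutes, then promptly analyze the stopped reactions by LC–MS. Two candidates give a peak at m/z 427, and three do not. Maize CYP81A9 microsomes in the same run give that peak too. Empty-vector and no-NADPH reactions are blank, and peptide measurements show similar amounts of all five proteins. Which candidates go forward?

The two that make product go forward, once you have confirmed what that product is.

Any blank deserves a moment's thought, because an active P450 can look inactive in an assay that does not suit its substrate. Intact yeast can give no detectable nicosulfuron product, and microsomes can miss oxidation of pinoxaden or clodinafop. Here, though, CYP81A9 converted the same herbicide in the same format and run. Your assay detects nicosulfuron oxidation, so read it in the ordinary way. There is no reason to add whole-cell feeding.

First, identify the peak. In positive mode, nicosulfuron appears at m/z 411, and one added oxygen takes it to 427. Confirm this by accurate mass and fragmentation. Your blanks already show that the peak needs both NADPH and the introduced enzyme.

Second, if you want to rank the two, vary time and protein with CYP81A9 to find where product formation is linear. Start from 100 µL reactions containing 250 µg microsomal protein, 200 µM herbicide and 1 mM NADPH in 50 mM Tris-HCl, pH 7.5, at 28 °C.

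Third, run the candidates within that range. Stop with one volume of acetonitrile:hydrochloric acid (99:1), centrifuge, and inject 5 µL without delay, because sulfonylureas hydrolyze in acid.

Fourth, divide the product formed by both the incubation time and the P450 amount. You get that amount from a unique tryptic peptide, multiplying its light-to-heavy signal ratio by the amount of labeled standard. This counts inactive protein too, so the functional enzyme may be faster than your figure suggests.

Finally, report the other three as showing no detectable nicosulfuron hydroxylation under these conditions. That says nothing about other herbicides, but it answers today's question, and you can set them aside.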